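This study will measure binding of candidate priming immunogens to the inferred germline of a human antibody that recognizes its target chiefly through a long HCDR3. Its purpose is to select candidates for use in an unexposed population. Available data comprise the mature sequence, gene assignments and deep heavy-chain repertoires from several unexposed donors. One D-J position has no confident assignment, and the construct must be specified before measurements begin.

**Decision rule.** The position will receive the residue most frequent in matching unexposed junctions, regardless of its expected effect on binding. All twenty amino acids are eligible. Ancestral reconstruction describes just one rearrangement, and retaining the mature residue risks overstating immunogen performance.

**Search.** Clearly templated D and J residues will be reverted. The query will extend from the D motif to the anchored J-encoded terminus of HCDR3, with original spacing and a wildcard at the unassigned position. Mutated D sites will admit germline or mature alternatives. The V-D junction will be unrestricted. Equal-length HCDR3s will be examined first, followed by a wider range if matches are scarce.

**Estimation.** Each clonotype will contribute once per donor. Frequency will equal matches carrying a residue divided by total matches.

**Robustness.** We will require recurrence across donors and clonotypes and repeat the tally omitting each donor. Sparse, unstable or nearly tied results will be declared uncertain.

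**Limitations.** Support for this rule is limited and does not establish improved human priming. Hits will subsequently be assessed against diverse natural junctions.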